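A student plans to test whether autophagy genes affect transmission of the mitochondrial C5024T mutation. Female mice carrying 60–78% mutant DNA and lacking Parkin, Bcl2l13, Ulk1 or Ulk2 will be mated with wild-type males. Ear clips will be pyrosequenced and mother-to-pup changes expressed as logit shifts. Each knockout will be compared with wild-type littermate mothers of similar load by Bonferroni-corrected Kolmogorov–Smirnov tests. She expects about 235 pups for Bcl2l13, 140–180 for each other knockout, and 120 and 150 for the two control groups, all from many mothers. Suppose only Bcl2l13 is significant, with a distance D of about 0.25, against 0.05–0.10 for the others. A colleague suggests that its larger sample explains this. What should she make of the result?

I'd first check how much those extra pups actually buy. With four comparisons, the corrected threshold is 0.0125, so the critical D is roughly 1.6 times the square root of (1/n + 1/m). That gives about 0.17–0.18 for Bcl2l13 and 0.18–0.20 for the others. The advantage is real but tiny: a D of 0.25 would pass in any group, while 0.05–0.10 would fail even with 235 pups. Larger samples also don't inflate D. They reduce its chance component.

Could handling create the difference? Ear clipping samples one tissue, extraction might recover templates unevenly, and PCR, bead capture and pyrosequencing might slightly distort the allele ratio. But mothers and pups of every genotype undergo the same steps, and I see no reason for them to treat Bcl2l13 samples differently. The logit magnifies errors near the extremes, but similar maternal loads make that largely common to the groups too.

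I would therefore read this as a real effect of Bcl2l13 loss on the distribution of transmitted load, which sample size does not explain. She should inspect the curves for direction, since an upward shift would support weakened selection against the mutation. The other knockouts show no detectable effect, although small ones remain possible.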